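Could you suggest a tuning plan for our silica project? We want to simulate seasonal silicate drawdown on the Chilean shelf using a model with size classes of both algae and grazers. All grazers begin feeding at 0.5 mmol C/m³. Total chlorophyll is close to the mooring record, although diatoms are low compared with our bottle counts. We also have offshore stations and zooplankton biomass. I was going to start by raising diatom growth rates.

Leave growth alone until you have replaced that single 0.5. It probably shelters the smallest algae from their consumers, letting them take the nutrients your diatoms need. Faster diatom growth could conceal the fault, and another universal value is unlikely to cure it.

Make the onset of feeding depend on grazer volume V (µm³), using T = a·V^0.27 in mmol C/m³. Queue three runs that differ only here: a = 0.012 as your starting choice, a = 0.025 to favor bigger plankton, and your present setup as the control.

In the code, let F be a grazer's summed, preference-weighted prey and X = max(F − T, 0). Its specific intake, split across those prey, becomes gmax·X/(X + k)·(1 − exp(−ΛX)), where gmax is maximum intake, k is half-saturation and Λ = 1 m³/mmol C.

Score the runs on shelf-to-offshore composition, succession and the zooplankton-to-phytoplankton carbon ratio, since support for this scaling is still narrow. The biggest diatoms may remain absent, so check their share of your bottle biomass before interpreting silicate drawdown.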